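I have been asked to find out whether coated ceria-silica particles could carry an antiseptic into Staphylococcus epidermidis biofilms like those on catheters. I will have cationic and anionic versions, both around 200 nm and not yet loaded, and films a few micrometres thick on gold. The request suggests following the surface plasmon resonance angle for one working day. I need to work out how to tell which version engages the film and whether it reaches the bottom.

The single working day is my main concern. With day-old S. aureus ATCC 25923 and similar particles bearing polyethyleneimine-based coatings, the angle declines for about eight hours whatever the charge. I could spend the entire session watching both versions apparently fail. In that system the early difference lies in the dip's minimum reflectivity, which rises only for cationic particles. Mine is another species, so I should check for that behaviour before depending on it.

I will set up cationic, anionic and particle-free channels side by side, save full scans throughout growth, and inject when the signals flatten. I can start with 100 μg/mL, 37°C and 50 μL/min.

From every scan I need the fitted angle θ and minimum reflectivity R. Any processing that stretches the dips to a common depth must be switched off, or I will erase what I am looking for. Taking injection as t₀, I will compute ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). Growth alters both, so I will subtract the particle-free values.

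Would a rising R mean that particles had reached the bottom? Scattering or absorption down there is the likely explanation, but the film rearranging could do it too. And a flat R would not exclude particles above the lowest 300–400 nm. I therefore need confocal images of a matching set of channels, still hydrated, at 3–4 hours. I must calibrate the brightness of each particle type, since capped amines may take up less amine-reactive dye and make one version look scarce.

If ΔR follows the amount imaged at the base, I can use it as my early indicator in this species. A late climb in angle would add support for accumulation.

I am going to request 48 hours of instrument time after injection, plus a confocal slot on the first afternoon.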